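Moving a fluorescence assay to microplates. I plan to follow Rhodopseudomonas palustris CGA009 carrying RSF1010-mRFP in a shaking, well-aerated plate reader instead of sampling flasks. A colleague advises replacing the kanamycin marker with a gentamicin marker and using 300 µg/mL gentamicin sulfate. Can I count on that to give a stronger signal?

Yes. With kanamycin, aerobic CGA009 grows while holding less than one copy of this plasmid per chromosome. Gentamicin at that dose gives several to tens of copies and severalfold more fluorescence, although about half the cells remain dark. Kanamycin's success with pBBR1-mRFP does not transfer to RSF1010, and quickly stopping wild type is no proof of maintenance either. If you later change the cargo, strain or growth mode, check signal and qPCR marker copies per dxs in that exact setup. For this assay, swap the marker and keep the wells aerated.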